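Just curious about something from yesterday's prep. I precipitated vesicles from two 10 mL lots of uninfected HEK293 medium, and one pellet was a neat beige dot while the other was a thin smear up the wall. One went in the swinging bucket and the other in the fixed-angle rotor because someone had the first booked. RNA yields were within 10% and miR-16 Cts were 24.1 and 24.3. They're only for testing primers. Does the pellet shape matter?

No, the shape just reflects the rotor. A swinging bucket holds the tube in line with the force, so material collects as a dot at the tip. In a fixed-angle rotor it hits the outer wall first and slides down, often leaving a streak, especially at the modest speeds used for precipitation.

Your numbers say that recovery was effectively the same. A difference of 0.2 cycles is about 15% in template, which is within ordinary extraction and pipetting variation and fits with yields within 10%. Both preps are fine for testing primers, and you could pool them to make one larger stock for dilution curves.

A smear is a little easier to lose, so a few habits help next time you get the fixed-angle rotor:

- Mark the outward-facing side of the tube before spinning, so you know where to look even if the pellet is invisible.
- Draw off the supernatant from the opposite side, then spin briefly and remove the last drops.
- Run the resuspension or lysis buffer down the marked wall several times to collect the whole streak.

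For a real comparison between conditions, I'd keep to one rotor for consistency, and match g rather than rpm if you ever have to swap. For this job, use whichever is free.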